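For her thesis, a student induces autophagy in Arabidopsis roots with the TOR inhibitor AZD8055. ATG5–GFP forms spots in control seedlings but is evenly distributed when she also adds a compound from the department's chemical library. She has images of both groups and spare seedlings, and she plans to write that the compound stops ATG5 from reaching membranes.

**1. Does her conclusion follow?**

It does not. ATG5 can remain, or even accumulate, on membranes too small and scattered to appear as spots.

**2. What should she measure?**

She should pellet membranes from identically treated roots without detergent, immunoblot, and divide the treated ATG5/membrane-marker ratio by the control ratio. She also needs total ATG5 and, from a urea gel, ATG8–PE.

**3. How does that locate the block?**

Less pelleted ATG5 with unchanged totals supports defective recruitment or retention. Retained ATG5 with reduced ATG8–PE suggests a later block, at or before lipidation.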